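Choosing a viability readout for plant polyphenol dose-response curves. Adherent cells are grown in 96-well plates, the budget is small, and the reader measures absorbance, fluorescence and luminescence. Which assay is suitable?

Use the sulforhodamine B (SRB) assay. It is cheap, and washing removes most compound interference. Avoid MTT, related tetrazolium assays and resazurin, because polyphenols can reduce these reagents directly and mask toxicity.

Seed about 5,000 cells per well and treat for 48 to 72 hours at constant DMSO. Fix in 10% trichloroacetic acid for an hour at 4 °C, wash with water and dry. Stain with 0.4% SRB in 1% acetic acid for 30 minutes, rinse with 1% acetic acid, dry, dissolve in 10 mM Tris base and read at 510 to 565 nm.

Include cell-free compound blanks and, because SRB measures biomass, a time-zero plate to distinguish growth arrest from killing. Crystal violet is cheaper still, while ATP luminescence is useful for confirming key results.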